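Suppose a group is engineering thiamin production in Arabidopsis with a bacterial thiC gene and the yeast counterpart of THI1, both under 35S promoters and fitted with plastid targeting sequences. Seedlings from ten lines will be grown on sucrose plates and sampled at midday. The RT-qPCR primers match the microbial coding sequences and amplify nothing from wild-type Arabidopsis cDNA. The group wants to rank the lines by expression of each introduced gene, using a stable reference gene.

Start from what a primer pair counts. If it recognises both native transcript N and introduced transcript T, its signal is proportional to N + T. That sum can mislead when Arabidopsis seedlings carry extra copies of their own THIC and THI1. Totals can then look normal despite a more than tenfold rise in free thiamin, most likely because N shrinks as T is added.

Here the primers amplify nothing from the host. N drops out of the expression, leaving a signal proportional to T alone. No change in the native genes can hide it, and a second primer set would add nothing to the ranking.

The usual calculation follows. With efficient primers, product doubles each cycle, so starting template is proportional to 2^(−Ct). Correct for input with ΔCt = Ct(target) − Ct(reference). Subtract the ΔCt of one expressing line to obtain ΔΔCt, and calculate relative expression as 2^(−ΔΔCt). Wild type has no signal and serves as the negative control.

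The group should run the assay as planned, with its usual no-reverse-transcriptase controls, and rank the lines on those values.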